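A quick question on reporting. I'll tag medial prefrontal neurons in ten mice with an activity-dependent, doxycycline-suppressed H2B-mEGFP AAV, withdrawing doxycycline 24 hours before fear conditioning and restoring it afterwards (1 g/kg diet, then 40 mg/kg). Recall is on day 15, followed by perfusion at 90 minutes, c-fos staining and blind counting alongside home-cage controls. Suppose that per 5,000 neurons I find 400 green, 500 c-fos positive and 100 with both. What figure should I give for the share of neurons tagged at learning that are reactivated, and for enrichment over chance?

The calculation assumes that neurons tagged at learning remain green on day 15. A briefly expressed label could fade, but H2B-mEGFP is incorporated into chromatin, where it turns over slowly, and neurons do not dilute it by division. It should remain detectable for weeks. Even modest loss would mainly reduce the number counted, changing the reactivated share only if it differed between reactivated and other tagged cells.

The tagging window also includes home-cage activity, so some green neurons will be unrelated to conditioning. This would tend to dilute the enrichment, and the home-cage controls indicate its extent. It calls for describing the cells as tagged during the learning window, without altering the arithmetic.

The reactivated share is 100/400, or 25%. Since 500/5,000, or 10%, of all neurons are c-fos positive, chance predicts 40 double-positive cells among the 400 green ones, and the enrichment is 100/40, or 2.5-fold. Equivalently, the observed overlap is 2% of all neurons against 0.8% expected. The figures to report are 25% reactivation and 2.5 times chance, calculated per mouse and shown alongside the home-cage values.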